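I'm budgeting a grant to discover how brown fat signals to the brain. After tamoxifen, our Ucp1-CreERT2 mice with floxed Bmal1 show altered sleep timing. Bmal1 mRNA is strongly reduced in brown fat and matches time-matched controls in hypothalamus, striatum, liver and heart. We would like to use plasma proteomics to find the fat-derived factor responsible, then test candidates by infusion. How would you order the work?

Make the proteomics conditional on showing that the effect starts in fat. Your driver can recombine in a small fraction of choroid plexus cells even with qPCR results like yours. The plexus has its own circadian clock and makes cerebrospinal fluid, so you could be searching plasma for a signal that originates inside the brain.

First, fund a cross of this driver to Rosa26-tdTomato, since assaying more likely organs could miss other small sites. Reproduce your induction age, dosing and housing temperature, with uninduced and Cre-negative controls. Survey the body broadly and section the ventricles with the plexus in place.

Second, examine each fluorescent site in your knockouts with an in situ probe against the deleted Bmal1 exon. Existing plexus evidence is slight and shows only reporter labeling.

Third, if Bmal1 is lost at a plausible alternative site, delete it locally in brown fat and see whether sleep still shifts.

Start proteomics and infusions once a fat origin holds up. In the application, list the tissues tested and identify the choroid plexus as a reported site awaiting examination.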